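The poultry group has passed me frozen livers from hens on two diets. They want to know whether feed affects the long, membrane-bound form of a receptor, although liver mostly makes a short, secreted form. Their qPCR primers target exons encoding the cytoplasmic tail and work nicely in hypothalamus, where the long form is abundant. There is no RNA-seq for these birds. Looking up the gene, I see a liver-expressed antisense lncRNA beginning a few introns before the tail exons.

Good performance in hypothalamus tells me little about what these primers count in liver. The antisense promoter could be silent in brain yet work in both directions in liver. Its sense product could splice a first exon nobody has annotated onto the tail exons, and I would score it as membrane receptor. A steady background of that RNA would flatten a real diet effect, while a changing one could fake an effect.

Mouse cardiac Trdn is my precedent, and I have no evidence yet in chicken. Without reads, though, I should treat the tail exons as shared.

My order of work is as follows.

1. I will map where the secreted form ends and where the lncRNA starts, checking public liver chromatin tracks for the promoter.
2. I will seek public stranded liver reads and inspect them for a sense exon arising near that promoter and joining the receptor's exons.
3. Above all, I will anchor a new forward primer upstream of the promoter, as the receptor gene reads. Going from the last common exonic sequence into the first long-specific exon should do it, provided I avoid the secreted form's own end.
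4. I will make amplification depend on splicing, in case antisense RNA runs through these exons.
5. I will plate old and new pairs together. With E as each pair's amplification factor per cycle, Q = E^(Cq of hypothalamus − Cq of liver). A tail Q far higher than the upstream Q would suggest a second start site.
6. I will follow up any such gap with 5′ RACE. If liver proves to make no internal sense RNA, the group can keep its primers.

For now, I will compare diets using reference-normalized upstream values. That junction might also occur in intermediate forms, so I want long-range PCR and, if an antibody exists, a correctly sized band before saying the complete receptor changes.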